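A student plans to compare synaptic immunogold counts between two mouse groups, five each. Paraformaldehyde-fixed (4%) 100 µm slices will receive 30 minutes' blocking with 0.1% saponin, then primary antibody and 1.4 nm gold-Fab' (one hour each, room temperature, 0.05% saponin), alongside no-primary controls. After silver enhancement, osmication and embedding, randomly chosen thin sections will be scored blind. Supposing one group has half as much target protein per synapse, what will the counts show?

The counts will probably be near background in most sections from both groups, with occasional well-labelled sections, and will not reliably reveal the twofold difference.

The limitation is penetration. In fixed brain tissue, mild saponin treatment and one-hour incubations typically give strong labelling only within roughly the outer few to ten micrometres of each face. The small gold-Fab' helps, but the primary antibody must get in first. Randomly chosen sections from a 100 µm slice will mostly come from the poorly labelled interior, where synapses score near zero whatever their protein content.

The true difference may survive near the surface, but with five mice per group, chance differences in sampling depth could hide or exaggerate it. Blind scoring cannot correct this, and no-primary controls reveal only background, not missing label.

The student should measure labelling against depth, then sample synapses randomly within the same shallow zone in every animal, processing the groups together. Background-corrected counts, averaged per mouse, should then approach a twofold difference, provided labelling is not saturated.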